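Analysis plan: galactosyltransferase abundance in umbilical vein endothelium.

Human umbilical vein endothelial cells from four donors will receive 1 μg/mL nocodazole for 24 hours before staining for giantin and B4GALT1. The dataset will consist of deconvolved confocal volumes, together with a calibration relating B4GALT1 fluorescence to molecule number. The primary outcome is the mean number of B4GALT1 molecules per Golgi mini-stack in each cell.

The natural first choice is to average the signal over all puncta. However, about half the puncta in such cells may be stable mini-stack dimers. Assuming equal content per stack, that average would be about 50% too high. A median could land in either population, so we will normalize by estimated stack number.

1. We will outline objects in the giantin channel without splitting touching pairs, recording length L and background-corrected B4GALT1 content.
2. Each object will count as n = max(1, round(L/0.6 μm)) stacks, placing the dimer cutoff near 0.9 μm. Objects scoring above two will be inspected for crowding.
3. Each cell's outcome will be Σ molecules / Σ n, reported beside its dimer fraction.

Because laboratories do not agree on the extent of pairing, we will verify it, and refine the unit length, by electron microscopy of parallel cultures. Sensitivity analyses will vary that length and the segmentation threshold, and will include a monomer-only estimate. If dimers do not carry roughly double the monomer signal, we will review the classification and present the classes separately.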